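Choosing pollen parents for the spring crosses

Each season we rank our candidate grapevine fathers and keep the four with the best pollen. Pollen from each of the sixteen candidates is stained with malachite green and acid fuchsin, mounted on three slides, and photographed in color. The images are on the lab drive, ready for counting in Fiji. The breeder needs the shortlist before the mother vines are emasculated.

Base the ranking on counts made with a separate minimum particle area for each color channel.

1. Look at raw images of every candidate. In some genotypes, viable grains carry small fuchsin-stained blobs, probably expelled cytoplasm, which can lift a mediocre father onto the shortlist.

2. Split the channels. Red shows all grains, while green shows cytoplasm. Blobs register only in green, so counting one per ten viable grains turns 70% into 77%. All three slides can share this error.

3. Threshold each channel separately, then dilate, fill holes, erode, and apply a watershed. This gives solid, separated objects.

4. Classify some aborted grains, viable grains, and blobs by eye across the candidates, and measure their areas. The limits depend on your material and optics.

5. Set the red minimum below the smallest aborted grains, and the green minimum just below the smallest viable grains of the smallest-grained candidate. This step matters most. A shared low minimum admits blobs, while a shared high one drops aborted grains from the total. Raising only the green minimum avoids both errors.

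6. Leave the other limits generous so that real grains survive. Starting values for grapevine are 60–800 pixels² in red, 100–800 pixels² in green, and circularity of 0.40–1.00. Adjust the areas using step 4.

7. Count about 1,000 grains per sample, at roughly 30–280 per image. Sum across images and calculate viability as 100 × green count / red count.

8. Overlay the detections on the originals. Each green object should be a whole grain also counted in red. Recount with the low green minimum and inspect the extra objects, because the filter's benefit has not been measured separately.

9. Compare with manual percentages within each candidate, since pooling can hide one genotype's bias. If blobs and viable grains overlap in size, count by hand.

10. Rank the candidates, noting for the breeder that staining does not demonstrate germination.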